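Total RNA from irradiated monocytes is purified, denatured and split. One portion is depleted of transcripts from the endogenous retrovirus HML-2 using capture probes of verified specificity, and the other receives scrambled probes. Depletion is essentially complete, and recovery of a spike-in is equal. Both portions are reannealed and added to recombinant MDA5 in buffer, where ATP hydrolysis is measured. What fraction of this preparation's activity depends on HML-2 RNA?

Start with what generates the signal. Within the assay's linear range, the mock-depleted rate is M = B + T + O, where B is the rate without RNA, T is the target's contribution, and O comes from all other RNA. After complete depletion, the rate is D = B + O′. Therefore M − D = T + (O − O′).

In a living cell, the bracketed term need not vanish. Knocking down one retroviral family may lower distant families, possibly by weakening interferon or NF-κB signaling at their promoters. Those families would have to be measured before the difference was assigned to the target.

Here, however, removal took place after RNA purification, and the readout uses an isolated protein. Nothing is being transcribed, so no promoter can respond. With specific capture and equal recovery, O′ = O, and ordinary subtraction is valid:

Target-dependent fraction = (M − D)/(M − B).

Confirm linearity by dilution, load equal volumes, and calculate this fraction for each independent preparation. Report the mean and confidence interval as the HML-2-dependent share of activity in the reannealed RNA.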